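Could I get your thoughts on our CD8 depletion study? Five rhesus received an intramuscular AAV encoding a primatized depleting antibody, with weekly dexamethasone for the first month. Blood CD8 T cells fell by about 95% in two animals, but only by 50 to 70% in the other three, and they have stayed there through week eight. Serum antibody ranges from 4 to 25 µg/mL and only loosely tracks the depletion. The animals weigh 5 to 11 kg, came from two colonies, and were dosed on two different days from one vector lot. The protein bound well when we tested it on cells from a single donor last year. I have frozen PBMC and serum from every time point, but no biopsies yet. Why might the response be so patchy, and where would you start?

My best bet is that the animals differ in how well the antibody binds or kills their cells. Depletion only loosely follows exposure, and you validated binding in just one donor. I'd start by titrating the protein on pretreatment PBMC from all five.

1. A CD8 polymorphism may weaken binding. If the poor responders' curves are shifted, sequence CD8A (or CD8B, if that is the target), then prescreen future animals or change clones.
2. Fc receptor variation may limit killing. If binding is equal and the survivors are coated with antibody, genotype FCGR3A and FCGR2A and compare autologous killing. An Fc-enhanced version may help. Dexamethasone could have blunted early clearance, but explains week eight less well.
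3. Active antibody may be too low. Uncoated survivors despite good binding would suggest this. Test anti-drug antibodies, serum binding to CD8 cells and baseline capsid neutralization, and check vg/kg against weight and dosing day. Low expression calls for more vector in new seronegative animals, while neutralization calls for a less immunogenic construct.

Recount with a noncompeting CD8 clone and a CD3-positive, CD4-negative gate, since masking can exaggerate depletion. Get node biopsies now, too, including from the good responders.

To rescue the three, try MT807R1 at 50 mg/kg, after checking that it binds their cells and their sera don't block it.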